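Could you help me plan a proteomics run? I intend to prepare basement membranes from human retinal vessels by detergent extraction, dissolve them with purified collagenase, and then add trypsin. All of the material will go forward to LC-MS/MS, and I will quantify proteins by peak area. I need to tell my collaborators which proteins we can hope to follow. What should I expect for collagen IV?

Most people would first cross collagen IV off the list, assuming that collagenase leaves only a trace. That underpredicts its signal. In these membranes, it remains a leading component when the whole digest is analyzed, and can supply roughly an eighth to a fifth of matrix signal.

Keep the collagenase supernatant, search with trypsin specificity, and divide the summed collagen IV areas by the total matrix area. Establish your own share and chain ratio in pilot replicates. Tell your collaborators to plan on following collagen IV, while noting that its share may understate its content.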